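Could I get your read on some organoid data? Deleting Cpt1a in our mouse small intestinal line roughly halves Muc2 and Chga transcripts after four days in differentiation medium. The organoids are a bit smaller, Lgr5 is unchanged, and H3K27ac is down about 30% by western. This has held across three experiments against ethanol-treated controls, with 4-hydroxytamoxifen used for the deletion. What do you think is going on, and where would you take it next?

My best bet is that losing fatty acid oxidation lowers acetyl-CoA, limiting the histone acetylation needed for secretory differentiation. However, poorer growth or a general differentiation delay could give the same results, and ethanol controls leave Cre toxicity untested.

I'd take it in this order:

1. Treat CreER organoids lacking floxed alleles with the same 4-hydroxytamoxifen regimen. If they reproduce the phenotype, shorten the pulse and passage before differentiating.
2. Run Atoh1, Neurog3, Spdef, Hes1 and Alpi on your existing cDNA. Lower Atoh1 with higher Alpi suggests a fate switch, while both lineages falling suggests a general delay.
3. Count MUC2 and CHGA positive cells, alongside EdU and cleaved caspase-3, to distinguish fewer secretory cells from weaker expression and check growth and survival.
4. Add 1 to 5 mM sodium acetate during differentiation in both genotypes, with matched sodium chloride controls. Recovery of H3K27ac and secretory markers would support an acetyl-CoA shortage. Octanoate, which bypasses CPT1A, is a useful second rescue.
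5. If rescue works, do H3K27ac CUT&RUN with a spike-in, since standard normalisation can hide global losses.

If acetate fails, check whether it lowered Muc2 and Chga in your controls, and reduce the dose if so. It can mask a rescue by suppressing differentiation in airway cultures, though that may not hold in intestine. Then try beta-hydroxybutyrate. Fat-derived ketones can inhibit HDACs, although losing them has been linked to more secretory cells, making this a weaker fit.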